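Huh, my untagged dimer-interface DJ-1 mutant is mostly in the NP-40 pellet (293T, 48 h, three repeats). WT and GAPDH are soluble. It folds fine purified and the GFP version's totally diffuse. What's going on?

Most likely, losing the dimer leaves a marginally stable monomer that aggregates when overexpressed at 37°C, even though it folds in dilute buffer. The substitution itself may also contribute. Diffuse GFP doesn't contradict your blot, because a protein can be detergent-insoluble without forming visible inclusions.

- To test overload, transfect five- to tenfold less DNA and harvest at 24 hours. If solubility returns, use those conditions. Otherwise, try 30°C or another interface substitution, rechecking solubility and dimerization.
- Fractionate the GFP version alongside. If it pellets, imaging missed the insolubility. If not, GFP may be improving solubility or lowering expression.
- The mutant may precipitate after lysis. Compare detergent-free lysis, keeping everything cold with fresh DTT, and switch if that helps.

You can also try DJ-1 immunostaining of the untagged mutant beside WT. Puncta would place the aggregation before lysis, although diffuse staining wouldn't exclude it. Until it's soluble by fractionation, don't attribute any functional loss to monomerization alone.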